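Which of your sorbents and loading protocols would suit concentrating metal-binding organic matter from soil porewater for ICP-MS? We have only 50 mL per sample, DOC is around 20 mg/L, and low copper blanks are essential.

I'd use PPL in a small cartridge of about 200 mg. Your 50 mL contains about 1 mg of carbon, a comfortable 0.5% of the sorbent mass, and a larger bed mainly adds blank. PPL also retains polar organic matter better than C18, which I'd choose only to match earlier data.

Wash each cartridge with 6 mL methanol, 3 mL ultrapure water, 10 mL of 0.1 M ultrapure HCl and more water. Condition with 3 mL methanol and 6 mL of 0.01 M HCl. Filter the porewater through acid-washed 0.45 µm polyethersulfone, reserve 5 mL for dissolved metals and DOC, and acidify the rest to pH 2. Load at 1 to 2 mL/min, rinse with 5 mL of 0.01 M HCl, dry with filtered nitrogen and elute into PFA with 3 mL methanol.

Evaporate completely, because methanol can react violently with nitric acid. Digest the residue in a little warm, concentrated nitric acid, dry it down and redissolve in 2 mL of 2% nitric acid. That concentrates the retained fraction about twentyfold, and you can expect to recover roughly half the DOC.

The main choice is pH. Loading at pH 2 releases some bound metal, but retains so much more organic matter that fresh water can yield about twice as much copper as at pH 8, helping you clear the blank. The gain is less certain in porewater and may vanish if yours is brackish. Report results as metal extractable by PPL at pH 2. If natural associations matter more, load unacidified, using water in place of the acid conditioning and rinse, and accept much lower carbon recovery and probably less metal. Ultrafiltration is better for colloid-bound metals. Keep anoxic samples away from air, since precipitating iron scavenges both copper and organic matter.

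Before committing samples, run three full blanks and try pooled porewater at both pH values, comparing blank-corrected yields for each metal. Aim for a copper blank below a tenth of your lowest sample. If it's higher, test the evaporated methanol first, then the acid and filters. Work in a clean bench with one cartridge lot, and avoid brass fittings on the manifold and gas line.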